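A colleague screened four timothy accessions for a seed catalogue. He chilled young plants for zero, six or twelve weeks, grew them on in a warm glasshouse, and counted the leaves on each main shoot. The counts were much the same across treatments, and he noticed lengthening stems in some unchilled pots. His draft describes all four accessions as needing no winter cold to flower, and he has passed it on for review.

The entries should read "undetermined". Timothy often shows little change in leaf number even when cold greatly hastens heading or is necessary for it. Lengthening stems do not settle the matter, because a tiller can form nodes while its apex stays vegetative.

He should measure flowering directly:

1. Chill vegetative plants in short days at 4–6 °C for 0, 2, 10, 12 and 15 weeks, timed to finish together. Include known northern and southern checks.
2. Grow them at 15–20 °C in 16 h days, and print that daylength in the catalogue. Northern types that need cold at 16 h can head without it at 20 h.
3. Record heading dates and non-heading plants for about 100 days.
4. Score tillers as vegetative, elongating or generative, dissecting doubtful tips. Calculate generative percentages separately for main and side tillers, since main tillers saturate first.

An accession is cold-requiring if only chilled plants head, facultative if cold advances or increases heading, and unresponsive if cold does neither. The supporting evidence is limited and runs can disagree, so he should confirm that the checks separate and repeat the screen.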